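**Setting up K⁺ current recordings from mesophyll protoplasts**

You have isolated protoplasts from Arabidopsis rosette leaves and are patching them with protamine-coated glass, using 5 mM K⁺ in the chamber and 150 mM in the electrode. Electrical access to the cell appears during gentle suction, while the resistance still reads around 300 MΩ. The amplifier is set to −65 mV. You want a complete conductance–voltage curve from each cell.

**Likely trouble.** Holding near the K⁺ equilibrium potential seems gentle. However, when these cells open ahead of a gigaseal, a negative hold often brings a steadily increasing inward current that ends the recording. Short negative pulses are tolerated.

**Main remedy.** Change the holding command to 0 mV, even though K⁺ channels remain open there.

1. Approach each new cell with zero already selected.
2. After break-in, let the current shrink to a steady level. Ten minutes is usually enough. If inward current keeps increasing, expect the cell to fail.
3. Test access and input resistance with small pulses, as a quiet baseline near zero can hide a poor seal.
4. Go back to 0 mV for 20–30 seconds between sweeps. Make sure the protocol file does not restore −65 mV.

**Getting the curve.** Disable leak subtraction, which would discard real current because roughly two-thirds or more of the AKT2-like conductance can already be active. Step for one second to levels from +120 to −160 mV, 20 mV apart. End each step with a 30 ms ramp from +70 to −70 mV. Verify linearity, take the current–voltage slope, and divide by membrane area. Fit each cell with:

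G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

The parameters are background conductance G_b, plateau G_max, gating charge z, and midpoint V½. Use junction-corrected step voltages for V. Gluconate inside and dilute chloride outside can put these about 23 mV below the command.

**Checking the ion.** The ramps intersect at the gated current's reversal potential. A value near −30 mV indicates imperfect K⁺ selectivity. Extra bath K⁺ should move it positively, possibly by much less than Nernst predicts.

**Limits.** The remedy reflects a single laboratory's practice, and why it helps is unknown. If you require a negative hold, first check drift and survival at both settings on spare cells.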